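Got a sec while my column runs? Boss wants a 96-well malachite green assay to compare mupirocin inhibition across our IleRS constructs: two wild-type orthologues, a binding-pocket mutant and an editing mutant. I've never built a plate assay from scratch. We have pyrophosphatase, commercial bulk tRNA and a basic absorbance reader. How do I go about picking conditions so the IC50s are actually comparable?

Run every construct at the same multiples of its own Km values, with as little enzyme as possible. Mupirocin competes with both isoleucine and ATP, so identical concentrations can give misleading IC50s, especially for the pocket mutant. Measure both Km values first, then try isoleucine at Km and ATP near Km.

Start with 50 µL containing 50 mM HEPES pH 7.5, 10 mM magnesium chloride, 25 mM KCl, 0.5 U/mL pyrophosphatase, 2 mg/mL tRNA and 5 to 20 nM enzyme. Keep ATP at or below about 0.5 mM, since it hydrolyses in the acidic reagent. Choose a time within each construct's linear range, stop with malachite green, add citrate to limit drift and read near 620 nm after a fixed delay.

Check the signal with one pilot plate, including 0 to 40 µM phosphate standards. Include longer times for the editing mutant, since the usual aspartate-to-alanine change can slow charging severalfold. Only a few percent of bulk tRNA accepts isoleucine, so you may get just a few micromolar phosphate before it runs out. Test each ingredient for phosphate, and check that the tRNA doesn't cloud in acid. If the window is poor, use enriched isoleucine tRNA, or try hydroxylamine as the acceptor for a tRNA-free activation assay. Avoid boosting turnover with valine, because that relies on editing and would skew your editing mutant.

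For inhibition, scout tenfold dilutions from 0.1 nM to 1 mM, since orthologues can differ by thousands of fold, then run ten threefold dilutions in duplicate on three days. Keep DMSO constant, and include uninhibited and no-isoleucine wells for each construct. Binding can be slow, so preincubate for 15 minutes, start with tRNA and check that doubling the wait changes nothing.

The big trap is tight binding: an IC50 near the enzyme concentration may just measure how much enzyme you added. If doubling the enzyme shifts it, fit the Morrison equation using active enzyme concentration, or raise isoleucine to weaken inhibition, and compare competition-corrected Ki values.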